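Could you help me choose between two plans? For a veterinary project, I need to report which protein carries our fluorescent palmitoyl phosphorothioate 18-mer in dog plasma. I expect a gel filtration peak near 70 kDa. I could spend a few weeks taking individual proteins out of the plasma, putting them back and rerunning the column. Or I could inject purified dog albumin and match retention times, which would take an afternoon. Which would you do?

Spend the weeks. Matching retention times establishes only size. With a related 16-mer, the main peak can still sit at 60–80 kDa in mice that make no albumin, so treat other carriers as a risk to check in dogs.

Begin by narrowing the field. Measure Kd by fluorescence polarization for canine albumin, lipoproteins, histidine-rich glycoprotein and transferrin, using your oligonucleotide with and without its lipid. Divide each binding-site concentration by its Kd. A scarce, tight binder can score as highly as a plentiful, weak one.

Then do the decisive part. Strip out albumin, verify that none remains, and run that plasma next to untreated plasma. Include probe alone and the unconjugated oligonucleotide. If the label moves to lipoproteins or free probe and comes back when you restore albumin, that points to albumin as your main carrier. If it stays put, clear of free probe, other proteins can hold it, though albumin might share the job normally. Work through your shortlist the same way.

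Write "60–80 kDa complex" in your draft, and replace it when removal and restoration identify the protein.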